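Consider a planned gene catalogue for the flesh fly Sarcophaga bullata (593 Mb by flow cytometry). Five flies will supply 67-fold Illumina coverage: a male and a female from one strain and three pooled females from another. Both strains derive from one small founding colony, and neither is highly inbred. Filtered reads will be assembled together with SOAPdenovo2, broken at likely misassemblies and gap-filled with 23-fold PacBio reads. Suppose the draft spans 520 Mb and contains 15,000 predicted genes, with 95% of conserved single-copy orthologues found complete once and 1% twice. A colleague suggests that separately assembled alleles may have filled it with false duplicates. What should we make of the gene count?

Let's size up what our colleague's idea predicts. Five diploid flies contribute up to ten copies of each autosomal locus, and sufficiently divergent alleles can assemble separately. The shared small founding colony limits that diversity, but we have more direct evidence.

If a fifth of our 15,000 models were redundant alleles, we would have 12,000 real genes with a quarter represented twice. We see only 1% of single-copy orthologues duplicated, which scales to roughly 150 extra models. Conserved genes may collapse more readily than variable ones, but even tripling that rate gives only about 450. Assembly size agrees, since 520 Mb is 88% of 593 Mb, whereas extensive allele separation would push it towards or beyond the measured size. Missing repeats could mask some excess, so the orthologues are our stronger evidence.

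Could broken genes inflate the count instead? With 96% of the orthologues complete, fragmentation looks modest too.

We should accept about 15,000 as a credible draft gene count, in the usual range for flies. Allelic duplicates probably contribute a few hundred at most, so they have not filled the catalogue. We need only check read depth and flanking sequence before claiming that a particular gene family has expanded.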